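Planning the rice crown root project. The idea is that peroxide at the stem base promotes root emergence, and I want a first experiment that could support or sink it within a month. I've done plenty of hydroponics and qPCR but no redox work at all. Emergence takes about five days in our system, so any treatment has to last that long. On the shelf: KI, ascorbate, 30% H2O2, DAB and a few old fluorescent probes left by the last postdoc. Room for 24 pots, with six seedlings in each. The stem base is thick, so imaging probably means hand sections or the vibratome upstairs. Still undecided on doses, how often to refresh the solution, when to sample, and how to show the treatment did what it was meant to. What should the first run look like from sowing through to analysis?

I'd lower peroxide with KI, raise it with H2O2, and count emerged roots, with a dose pilot first because prolonged iodide can be toxic to rice.

1. On days 1 to 10, sow two batches a week apart. Practise staining and find the age just before your chosen crown roots emerge.
2. Pilot the first batch for five days in tubes, using 0.01, 0.1 and 1 mM each of KI and H2O2 (30% is about 9.8 M). Keep the highest doses that spare shoot growth without bronzing.
3. Around day 16, randomise four pots each to untreated, two KI doses, KCl matching the higher dose, H2O2, and 0.5 mM ascorbate as a second antioxidant. Keep stem bases submerged.
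4. Replace all solutions daily, with fresh stocks, matched pH and shaded pots. Peroxide and ascorbate can vanish within hours, so check the former with test strips and dose twice daily if needed.
5. Take one seedling per pot at 24 hours and another on day five, just before refreshing. Halve the bases by hand, vacuum infiltrate with 1 mg/mL DAB at pH 3.8, leave for 4 to 8 hours in darkness, and clear in hot ethanol. Cutting generates peroxide, so score away from the wound and include an ascorbate-treated staining blank. Get some NBT and stain one half of each base for superoxide instead. KI can raise superoxide in Arabidopsis petals but lower it in stressed roots, so check yours against the controls before crediting peroxide alone. Skip the old probes.
6. Count emerged roots daily on the other four seedlings, blind, and finally measure shoots. Vibratome some bases at about 80 µm to distinguish stalled primordia from missing ones.
7. Analyse pot means (n = 4) by ANOVA with planned comparisons.

Weaker DAB and stalled primordia under both antioxidants, with earlier emergence under H2O2, would support your idea. Normal emergence despite clearly weaker DAB would count against it. Unchanged DAB leaves it untested, and I'd then try 1 to 5 mM dimethylthiourea.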